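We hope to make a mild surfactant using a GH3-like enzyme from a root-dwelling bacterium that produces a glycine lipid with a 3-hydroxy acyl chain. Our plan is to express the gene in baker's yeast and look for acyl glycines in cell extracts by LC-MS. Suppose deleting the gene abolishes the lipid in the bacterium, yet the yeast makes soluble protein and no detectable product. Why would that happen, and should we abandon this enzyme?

Don't abandon it yet. A host may not supply an enzyme's substrates, so blank cells cannot rule out activity. The precedent is the ornithine-acylating OlsH of Singulisphaera acidiphila, which can give nothing in living E. coli yet is clearly active in lysate with added fatty acid, ornithine, ATP and Mg²⁺. That cellular negative is thinly documented. Free fatty acid may be scarce, or the product may be lost or overlooked. For a glycine enzyme in yeast, the same behaviour is only a possibility, which you can test as follows.

1. Prepare extracts of the expressing yeast and an empty-vector strain at 1.5 mg/mL protein. The conditions below come from OlsH, so treat them as a starting point.
2. Set up palmitate and your expected 3-hydroxy acid separately. OlsH gives a far weaker signal with the hydroxy acid, perhaps through delivery or extraction as well as preference, so using that acid alone risks another miss.
3. Dry 10 µL of each 200 mM stock with 100 µL of 0.1% Triton X-100. Sonicate for 20 minutes in 10 µL of 1 M Tris at pH 7.9.
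4. Bring each to 200 µL, including 100 µL of extract, 4 mM ATP, 2 mM MgCl₂ and 35 µM labelled glycine. Test both extracts with both acids.
5. Incubate at 30 °C for 30 minutes, extract by the Bligh–Dyer method and detect labelled lipid by thin-layer chromatography.
6. Identify any product absent from the control by LC-MS of pooled unlabelled reactions.

A positive would show that the enzyme works, though it would not explain the blank yeast. In that case, keep the enzyme and continue screening in lysate with the acid that gives more signal. If both acids fail, try other substrates and run a known active enzyme before dropping it.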